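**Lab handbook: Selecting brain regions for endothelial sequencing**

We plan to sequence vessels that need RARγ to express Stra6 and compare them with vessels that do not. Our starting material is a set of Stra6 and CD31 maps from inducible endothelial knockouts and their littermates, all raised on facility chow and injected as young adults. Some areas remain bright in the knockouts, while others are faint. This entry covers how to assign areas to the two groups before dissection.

1. **Make new maps first.** Chow induced Stra6 before deletion, and that expression can last for weeks. A bright area may still depend on RARγ.
2. **Feed vitamin A-free diet from embryonic day 14, through nursing and after weaning.** This keeps Stra6 low, whereas liver stores may undermine later withdrawal. Monitor growth and health.
3. **At four weeks, inject both genotypes with 2 mg tamoxifen intraperitoneally daily for three days.** The receptor must go before its ligand arrives.
4. **At five weeks, refeed a matched diet with 14,000 IU/kg vitamin A.** Controls need this to regain their signal. Keep some mice of each genotype depleted as baselines.
5. **Collect at six weeks.** Score strong and weak Stra6 separately as percentages of CD31-positive length, because loss shows mainly in strong staining.
6. **Validate each area.** Support for this schedule is thin, so confirm deletion, low baselines and control recovery to continuously supplemented levels.
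7. **Assign areas by 1 − (knockout rise / control rise).** Each rise is refed minus depleted signal. High values mean that induction needs RARγ, although maintenance might differ.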